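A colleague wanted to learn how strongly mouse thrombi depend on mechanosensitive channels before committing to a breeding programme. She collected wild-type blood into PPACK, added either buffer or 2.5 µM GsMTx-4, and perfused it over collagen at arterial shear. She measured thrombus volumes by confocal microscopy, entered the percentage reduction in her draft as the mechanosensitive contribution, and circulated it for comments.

Repeat the comparison with P2X1 fully blocked on both sides, testing NF449 plus GsMTx-4 against NF449 alone. In human platelets, the chosen GsMTx-4 dose suppresses calcium responses through this ATP-gated channel by roughly 40%. Because P2X1 stays functional in whole blood and supports thrombus growth, the draft may attribute too much to mechanosensing.

That figure is approximate and may differ in mice, so establish the pharmacology in mouse cells. Prepare Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase, which protects P2X1 from desensitisation. Stimulate with 10 µM α,β-methylene ATP and confirm that 1 µM NF449 eliminates the signal. Measure the effect of 2.5 µM GsMTx-4 in the same assay.

Next, divide each blood sample among vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both inhibitors (NG), keeping solvent constant. If one animal yields too little, pool blood before dividing it and treat each pool as one replicate. Allow thirty seconds of GsMTx-4 pretreatment, then perfuse and image as before.

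Replace the headline number with 100 × (1 − NG/N), calculated within each replicate. This describes inhibition of the thrombus that forms without P2X1. Beside it, give 100 × (N − NG)/C, identified as a share of untreated volume. Neither can be subtracted from the original number to obtain a clean off-target effect, because the pathways may overlap and P2X1 blockade shrinks the thrombus available for inhibition.

Smaller volumes in NG than in N would show an action beyond P2X1. Should NF449 alone do nothing, check for receptor desensitisation or antagonist failure. Include stirred collagen-induced aggregation too, since a shear-dependent effect should spare it.

Finally, describe the result as P2X1-independent and GsMTx-4-sensitive. Whether Piezo1 is responsible is a question for the genetic work.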